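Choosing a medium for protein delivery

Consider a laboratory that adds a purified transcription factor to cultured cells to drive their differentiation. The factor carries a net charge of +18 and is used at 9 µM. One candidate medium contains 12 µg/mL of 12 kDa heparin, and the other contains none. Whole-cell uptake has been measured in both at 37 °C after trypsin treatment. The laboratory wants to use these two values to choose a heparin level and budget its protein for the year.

Two values cannot define this response. It is tempting to assume that only free protein enters, so that uptake falls steadily as heparin rises. Yet a small supply of long chains can gather protein into micrometre-sized particles and increase uptake severalfold, probably by endocytosis. A larger supply suppresses it.

Begin with the stoichiometry. Mass concentration in µg/mL divided by chain mass in kDa gives micromolar chains, here 1 µM, so the protein-to-chain ratio R is nine. Obtain the capacity of a chain, n, by calorimetry, or approximate it from the charges as 55/18, about three.

An R above n makes enhancement possible without guaranteeing it. Low doses can inhibit too, and laboratories disagree for reasons that remain unclear. The essential experiment is therefore a dose series on both sides of R = n, which here falls at 36 µg/mL. Extend it from a few µg/mL to beyond R = n/3, about 110 µg/mL, and find any crossover before deciding on replication.

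Three checks explain an increase. First, examine protein alone and both low-dose and high-dose mixtures by dynamic light scattering, leaving any particles in the material given to cells. Second, repeat the enhancing dose at 4 °C, where endocytosis stops and heparin should inhibit. Use a chilled protein-only control, because cold alone may cost about half the uptake. Third, substitute a chain of about 20 sugars. An increase that comes with particles, reverses on cooling and disappears with short chains is reasonably assigned to aggregate endocytosis, although the evidence for this mechanism is indirect.

Such a gain does not justify ordering less protein. Whole-cell measurements include material trapped in endosomes, so choose the medium and budget using a functional readout, such as target gene expression. Nor does the gain exclude a role for surface heparan sulfate, which heparinases or deficient cells can test.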